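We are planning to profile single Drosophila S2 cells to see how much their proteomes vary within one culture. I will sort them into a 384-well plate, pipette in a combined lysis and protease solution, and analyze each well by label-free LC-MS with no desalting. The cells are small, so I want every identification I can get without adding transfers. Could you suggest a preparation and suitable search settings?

Start with dithiothreitol (DTT) in the protease solution, and do not alkylate. The customary shortcut omits both, which leaves peptides tied up in disulfides that a standard search cannot recognize. In single HeLa cells digested by hand, cysteine peptides are not detected under those conditions. DTT alone restores them and lifts the overall precursor count by about a fifth, while proteins rise less. That benefit is not established for fly cells, and it varies among laboratories, so the plan includes a check on your own material.

1. Prepare 30 mM triethylammonium bicarbonate, pH 8.5, containing 0.05% dodecyl maltoside, 10 ng/µL trypsin, 5 ng/µL Lys-C and 250 µM DTT. Make a second portion that lacks only the DTT. Each cell still receives a single solution.

2. On your first plate, give the two versions to S2 cells of comparable size, and digest them together for your usual time at your usual temperature.

3. Once digestion is over, acidify. For a volume near 4 µL, 1 µL of 1.5% formic acid does the job. Hold the plate cold and inject from the wells, with the two versions in random order. DTT leaves thiols free to reoxidize, so use conventional alkylation if you ever add a later step at neutral or basic pH.

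4. Search the fly database with cysteine unmodified. Take particular care here, since fixed carbamidomethylation is often preselected. Left on, it would conceal the recovered cysteine peptides and spoil the comparison.

5. Keep matching between runs off, so that each cell is credited only with its own identifications. Set the two versions side by side for cysteine-containing precursors, total precursors and proteins.

Run that plate first, and if the counts bear out the benefit, carry the DTT mix through the whole S2 survey.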